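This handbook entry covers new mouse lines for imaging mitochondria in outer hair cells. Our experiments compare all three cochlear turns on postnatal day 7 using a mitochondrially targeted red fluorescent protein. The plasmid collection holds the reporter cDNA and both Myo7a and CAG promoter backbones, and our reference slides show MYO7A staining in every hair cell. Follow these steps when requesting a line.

1. Reject the standard Myo7a promoter for this job. It follows the canonical isoform, giving strong inner hair cell expression but outer hair cell expression that fades from weak apically to essentially nothing basally. The basal antibody signal probably reflects another start site.
2. Assemble CAG, a floxed stop, the reporter and polyA, then cross to Atoh1-Cre. This makes expression independent of Myo7a.
3. On day 7, count labeled outer hair cells in each turn at matched settings, because glowing inner hair cells cannot establish coverage.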